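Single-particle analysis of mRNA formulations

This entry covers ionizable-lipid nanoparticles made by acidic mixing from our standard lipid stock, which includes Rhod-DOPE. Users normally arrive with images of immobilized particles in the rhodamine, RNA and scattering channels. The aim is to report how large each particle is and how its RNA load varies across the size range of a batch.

1. Start by treating rhodamine as a volume signal. The anionic dye probably enters the core with cationic lipid during mixing, as mRNA does. Assuming that it marks the shell inflates size differences and makes large particles seem underloaded.
2. Take radii from bead-calibrated scattering, because a dye cannot validate its own scaling.
3. Under evanescent illumination, correct all channels for field decay, which dims larger particles. Divide fluorescence by the particle mean of exp(−z/d), for height z and decay length d.
4. Separate out RNA-free particles, which would distort the fits.
5. Determine each channel's log–log slope against radius. Volume gives about 3 and area about 2. Always do this, since support for step 1 is confined to MC3 particles around 70–80 nm in radius and does not extend to other dyes or later labelling.
6. Expect RNA/rhodamine to vary as radius raised to the RNA slope minus the dye slope. A nearly constant ratio is therefore normal.
7. Include a fluorescent PEG-lipid preparation. It reports area, so a slope near 2 confirms that the analysis can distinguish the two behaviours.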